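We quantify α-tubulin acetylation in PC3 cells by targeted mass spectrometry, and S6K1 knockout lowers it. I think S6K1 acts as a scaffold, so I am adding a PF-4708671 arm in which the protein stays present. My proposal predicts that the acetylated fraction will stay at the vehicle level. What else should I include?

Measure S6K1 Thr389 phosphorylation in that arm, and change your prediction to a decrease. PF-4708671 stops catalysis but, unlike stress, increases phosphorylation there. If the scaffold is the dephosphorylated form, acetylation will fall even though your idea is right.

Vary dose at three hours and duration at 10 µM, verify inhibition by phospho-S6, and divide each acetylated fraction by its vehicle value. The evidence is slim and the mechanism unproven, so test scaffolding directly by rescuing your knockout with wild-type, kinase-dead, non-phosphorylatable and phosphomimetic S6K1.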